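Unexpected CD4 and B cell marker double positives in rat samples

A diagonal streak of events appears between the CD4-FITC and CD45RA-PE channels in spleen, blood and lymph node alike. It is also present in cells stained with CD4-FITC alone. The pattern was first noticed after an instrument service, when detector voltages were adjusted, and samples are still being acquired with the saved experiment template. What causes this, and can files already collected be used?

This is almost certainly undercompensated FITC spillover into the PE detector. The CD4-FITC single stain contains no PE, so its streak cannot be real CD45RA staining. Changing the voltages changed the spillover, while the template probably kept the old compensation matrix.

The files are very likely usable, because most digital cytometers store uncompensated values and the matrix can be replaced afterwards.

1. Run unstained and single-stained controls for every fluorochrome at the voltages used since the service. Each positive should be on scale and at least as bright as the samples, with a matching negative of the same cells or beads.
2. Calculate a new matrix and apply it to the CD4-FITC-only sample. The CD4-positive and negative populations should have the same median PE signal. Some symmetrical spread on a biexponential plot is normal.
3. Check the voltages recorded in the existing files, then apply the matrix to copies of those with matching settings. Single stains acquired alongside them are best, but new controls are reasonable if the instrument has been stable. Files from before the service keep their original matrix.
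4. Save a corrected template, and recalculate compensation whenever voltages change.

If the streak survives, look at unstained cells. A diagonal there suggests autofluorescent or dead cells, which a viability dye and tighter scatter gate should reduce. If only stained cells show it, try fresh CD4-FITC in case of PE contamination, and ask the engineer to check the filters. A few remaining double positives in fully stained samples are often T and B cell doublets, so gate on singlets.

Recompensation cannot rescue off-scale signals, and files from older instruments with hardware compensation may be only partly correctable. Avoid simply gating out the streak, since it contains real CD4 cells, and do not compare fluorescence intensities directly across the service date.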